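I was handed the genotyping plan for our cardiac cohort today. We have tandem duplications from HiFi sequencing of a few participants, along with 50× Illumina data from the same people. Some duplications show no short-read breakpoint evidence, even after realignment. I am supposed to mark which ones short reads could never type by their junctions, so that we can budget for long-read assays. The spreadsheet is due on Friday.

I can't infer "never" from absent evidence. Most such duplications have distinctive junctions that few reads cross correctly. I'll first assemble accurate alternative alleles from the HiFi reads. For each, I'll calculate the fraction of read-length breakpoint windows that align better to the reference with only the duplication added than to the original. I'll also count real, error-free Illumina reads crossing that allele's junction, comparing against supported duplications. A fraction below 0.3 earns "uninformative junction". At least 0.5 with under five reads earns "probably poorly sequenced", so I can't call those inherently invisible.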